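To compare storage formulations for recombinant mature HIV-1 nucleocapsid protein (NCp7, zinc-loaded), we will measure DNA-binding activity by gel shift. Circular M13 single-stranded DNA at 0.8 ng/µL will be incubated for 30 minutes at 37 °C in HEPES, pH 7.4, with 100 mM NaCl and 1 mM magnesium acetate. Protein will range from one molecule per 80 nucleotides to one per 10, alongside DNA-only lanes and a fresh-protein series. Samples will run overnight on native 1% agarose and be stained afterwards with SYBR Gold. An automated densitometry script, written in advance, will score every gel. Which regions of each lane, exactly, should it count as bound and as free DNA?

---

The usual script would call the DNA-only band free and everything above it bound, so I first want to check that your complexes must move more slowly. Your DNA is about 2.4 µM in nucleotides, which puts the protein at roughly 30 to 240 nM. Appreciable binding is plausible at this salt concentration, with the top of the series approaching full coverage.

What happens to a circle as it loads? Added mass and neutralised charge should slow it. But M13 single-stranded DNA is a large, floppy molecule whose migration through agarose depends strongly on shape, and NCp7 is a very small protein that promotes base pairing and compacts nucleic acids. A compacted circle could therefore outrun naked DNA. I think that is a substantial risk across your range, though I can't predict the direction at every ratio. A script looking only upwards would then score your most active protein as inactive.

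Near saturation, circles may also clump and stay in the well. That material is no longer free, but damaged protein could trap DNA too, so it needs its own tally. Dissociation overnight and weaker staining of coated DNA could lower apparent binding, although comparison with fresh protein on the same gel should largely accommodate both.

I would count as free only a narrow window around the main band in that gel's DNA-only lanes, bounded on both sides to contain about 95% of the band's signal. Count everything else as bound, including the region ahead of the free band, the region behind it and the well, reporting those three separately. Correct for the share falling in each region in DNA-only lanes. Before freezing the script, try it on one fresh-protein titration, and have it report the band's signed displacement too, since a small forward shift could remain inside the free window.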